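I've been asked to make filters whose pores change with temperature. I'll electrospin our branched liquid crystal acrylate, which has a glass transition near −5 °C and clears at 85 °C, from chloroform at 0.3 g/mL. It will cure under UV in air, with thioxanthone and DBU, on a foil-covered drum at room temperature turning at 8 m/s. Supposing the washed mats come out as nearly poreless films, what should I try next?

My reflex would be to chill the drum. But I am shaping a liquid and relying on a reaction to make it a solid, and both its spreading and its setting respond to the same dial. Anything that spreads more slowly but stays liquid much longer can end up flatter. I can't work out the balance from typical activation energies.

These fibers are above their glass transition, so only crosslinks will stop them running together. Closed pores would therefore point to late gelation. If I chilled the drum and still got films, I might write off a perfectly usable oligomer without ever having addressed its cure.

What is known for this chemistry favors the other direction: a collector near 50 °C can improve fiber definition and mesogen alignment together. Probably the chains propagate faster, reactive ends meet more easily and oxygen interferes less. The evidence is slim, and chilling itself is untested, so I'll keep a control.

My next run would use an infrared lamp to bring the drum surface to 50 °C, well below clearing, with an unheated run for comparison. For both I'll make sure of 8–16% thioxanthone and 12–20% DBU by oligomer mass, and 0.4 W/cm² at 365 nm. After a dichloromethane wash, I'll look for open pores by electron microscopy and for birefringence between crossed polarizers.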